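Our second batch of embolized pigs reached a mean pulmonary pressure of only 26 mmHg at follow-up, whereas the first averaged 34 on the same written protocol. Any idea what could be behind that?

My best bet is that the second batch received less effective obstruction for its size. Pigs have considerable pulmonary vascular reserve, so a modest shortfall can produce a much lower pressure. A new operator, a different embolic lot, particles settling in the syringe or faster growth could each do it. Compare weights, lots and delivered doses, and have both batches' operators demonstrate their technique.

Next comes measurement. Deeper anesthesia, lower cardiac output, more oxygen or lower carbon dioxide can all reduce pressure, and a transducer just 11 cm too high would explain the whole 8 mmHg. Standardize these conditions and zero at mid chest. The third possibility is greater recovery, especially with autologous clot, longer follow-up or a new pig supplier, which would call for extra sessions or more durable material.

The quickest check is to compare pressures at baseline, immediately after embolization and at follow-up. A smaller acute rise suggests delivery, while an equal rise that fades suggests recovery. If right atrial and wedge pressures are equally shifted, suspect leveling. If resistance matches between batches, look at flow and leveling before changing the dose.

If the records don't settle it, embolize the next batch to a pressure target, recheck a week or two later, and top up animals that fall short, within your approved limits.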